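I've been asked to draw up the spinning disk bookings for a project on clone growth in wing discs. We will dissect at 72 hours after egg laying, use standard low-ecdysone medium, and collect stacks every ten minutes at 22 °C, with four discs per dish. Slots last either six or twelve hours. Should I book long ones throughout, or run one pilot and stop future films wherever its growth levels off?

The second option would turn the endurance of one culture into a fixed property of the tissue. But endurance depends on the surroundings. Once an organ is cut out, the rest of the animal no longer clears inhibitory substances for it, and it may slow long before it has to.

These discs are younger than those the medium was mainly developed for. They can lose pace while looking healthy, probably because of adenosine that the larva's deaminases would have removed. A pilot could thus persuade me to book needlessly short sessions. Booking long ones blindly is no better, because stalled hours would drag down every average rate.

So the first twelve-hour slot goes to settling the medium. I'll put siblings into separate dishes at dissection, one with vehicle and one with adenosine deaminase at 8.3 ng/ml. That takes 41.5 µl of fresh 10 µg/ml enzyme in 50 ml. I'll omit methoprene, which reportedly brings no benefit.

The size of the enzyme's effect isn't established, so I'll plot hourly volume growth and score late mitoses, including some unimaged discs to check for light damage. If growth lasts with the enzyme, I'll book long slots and use it throughout. Only if it fails will I turn to oxygen, compression and insulin.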